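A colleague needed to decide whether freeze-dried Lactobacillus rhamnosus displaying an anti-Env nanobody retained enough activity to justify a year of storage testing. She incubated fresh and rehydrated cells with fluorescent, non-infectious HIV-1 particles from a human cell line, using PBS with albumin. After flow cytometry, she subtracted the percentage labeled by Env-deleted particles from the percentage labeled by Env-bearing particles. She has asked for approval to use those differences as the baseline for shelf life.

Most people would make the same subtraction and add more albumin if the blank looked high. However, Env-deleted particles can adhere to lactobacilli more than Env-bearing particles do, so the subtraction removes real capture. Their producer-cell glycoproteins probably bind bacterial lectins, whose sugar-binding sites albumin leaves open. Any change in that adhesion during storage would be mistaken for a change in nanobody activity.

She should measure the baseline again in PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL). Both fresh and dried preparations need a matching empty-vector control, and each should receive both particle types at equal p24. The first run should include duplicates without sugar.

If the competitor works, Env-deleted labeling will drop severalfold and be similar across strains, while the display strain keeps its Env-bearing signal. Support for this buffer is limited, so she needs to verify that pattern in dried cells too. She should report all four values per preparation and track display minus empty-vector labeling with Env-bearing particles through storage.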